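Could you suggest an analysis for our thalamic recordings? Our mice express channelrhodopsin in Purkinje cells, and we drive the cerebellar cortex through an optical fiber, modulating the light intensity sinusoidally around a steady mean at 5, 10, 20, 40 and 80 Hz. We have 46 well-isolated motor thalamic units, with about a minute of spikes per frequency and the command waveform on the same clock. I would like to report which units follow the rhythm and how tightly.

The ordinary phase-locking value (PLV) suits this experiment. It can mislead when the cerebellum is driven by an alternating electric field, which probably excites differently oriented Purkinje cells on opposite half-cycles. Their converging outputs can give a thalamic cell two opposite firing phases that cancel, and one then needs to score doubled phases too. You are driving the cells with light, however. Channelrhodopsin depolarizes them as the light brightens, whichever way they face, so the folds do not create two opposed populations. You can follow the standard procedure.

1. Check the raw traces for light artifacts, and confirm that spike waveforms stay stable through the cycle. Missed or false detections at one phase can look like locking.

2. Assign each spike a phase θ from the command waveform, and plot the usual phase histogram for each unit and frequency.

3. Calculate PLV = |mean(exp(iθ))| over the N spikes. The angle of that mean vector is the preferred phase.

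4. Apply the Rayleigh test. With plenty of independent spikes, p is approximately exp(−N × PLV²), which puts the 1% threshold near 2.1/√N. Correct for testing five frequencies before calling a unit responsive.

5. Thalamic cells often burst, so check that threshold on your own trains. Recompute the score with false cycle lengths unrelated to the modulation or its harmonics, and raise the cutoff if those scores run high.

6. Where spike counts differ, compare strength using pairwise phase consistency, PPC = (N × PLV² − 1)/(N − 1). This removes the upward bias that comes with small counts.

7. Plot unwrapped preferred phase against frequency wherever locking is significant. The magnitude of the slope in radians per hertz, divided by 2π, estimates the delay, including the opsin's own lag.

Report the fraction of responsive units and their locking strength at each frequency.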